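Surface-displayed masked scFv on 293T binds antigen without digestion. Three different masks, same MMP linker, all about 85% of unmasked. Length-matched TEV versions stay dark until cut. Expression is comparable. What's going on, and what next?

Most likely the 293T cells are cutting your MMP linker for you. Three masks failing alike points to their shared linker, and the TEV versions show that masking works at that length. These cells express MMP-2, MMP-11 and the membrane-anchored MMP-15, -16 and -17, enough to almost fully unmask a broadly cleavable construct. ADAM10 and ADAM17 can also cut many nominal MMP substrates. Cleavage during secretion is the next candidate, especially if the linker or its junctions contain an arginine-rich, furin-like motif. Less likely, the linker is intact but holds the mask in a poor position.

The quickest test is a reducing Western of undigested cells, probing a tag on the scFv side, with TEV and deliberately digested controls. Lyse cold with inhibitors plus EDTA, and use a gel that resolves a few kDa. A band matching the digested control indicates cleavage, though some full-length intracellular precursor may remain. If the mask has its own tag, flow is better still, since losing that tag while retaining the scFv shows surface mask loss directly.

In parallel, treat cells from transfection onward with 10 to 25 µM GM6001 or about 10 µM marimastat, with 25 µM of the furin inhibitor decanoyl-RVKR-CMK and DMSO in separate wells. Allow at least overnight, because already cleaved molecules must turn over. Harvest without trypsin, which can itself cut the linker, and stain on ice.

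If metalloprotease inhibition helps, use it as a stopgap, expecting only partial masking, and wash it out before deliberate digestion. For complete masking with this linker, obtain or make 293T lacking all five MMPs, allowing several weeks or more. Neither the leak nor the rescue is the same in every lab, so check that undigested binding falls to the TEV level and digestion restores it.

If the linker can change, screen three or four more selective substrates with one mask, choosing for low untreated binding and full recovery with your target MMP. If the furin inhibitor works, remove the basic motif. If the surface protein proves intact, change the flanking spacers or the site's position.

Should every substrate leak, rank masks using the TEV versions, then test the MMP linkers on purified soluble protein, which spends less time beside membrane proteases.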